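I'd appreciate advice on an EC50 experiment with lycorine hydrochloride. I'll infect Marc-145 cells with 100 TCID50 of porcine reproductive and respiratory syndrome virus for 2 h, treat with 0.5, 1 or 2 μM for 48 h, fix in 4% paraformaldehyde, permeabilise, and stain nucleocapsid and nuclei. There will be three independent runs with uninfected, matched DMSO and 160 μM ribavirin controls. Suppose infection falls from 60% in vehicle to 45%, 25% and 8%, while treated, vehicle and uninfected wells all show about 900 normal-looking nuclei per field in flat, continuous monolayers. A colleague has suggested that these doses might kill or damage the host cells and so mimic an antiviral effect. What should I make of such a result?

My first question is what toxicity would have to look like to produce these numbers. Infection falls to about 75%, 42% and 13% of vehicle, so at 2 μM I need to explain the loss of roughly 470 of 540 positive cells per field. Killing on that scale would leave gaps, condensed nuclei or lower counts. Instead, the very wells that show inhibition have about 900 normal nuclei in intact sheets, matching uninfected wells. Scoring infection as a percentage also protects against small differences in cell number.

Could the cells be present but too unwell to support the virus? Lycorine can inhibit protein synthesis, and nuclear counts in a confluent monolayer could miss modest slowing of growth or metabolism. However, I would expect general damage severe enough to remove nearly 90% of infection to affect morphology or attachment over 48 hours. A subtler effect on a host process the virus needs remains possible, but that would be a mechanism of antiviral action.

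I would therefore read this as real, dose-dependent antiviral activity at concentrations without overt cytotoxicity, and your colleague's explanation as unlikely. Half of the vehicle level is 30% infection, which puts the EC50 at roughly 0.8 to 0.9 μM. I would report the nuclear counts beside the infection data and treat that estimate as approximate, since it rests on three doses. A formal selectivity index would need a wider dose series and a CC50, but your conclusion stands without one.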